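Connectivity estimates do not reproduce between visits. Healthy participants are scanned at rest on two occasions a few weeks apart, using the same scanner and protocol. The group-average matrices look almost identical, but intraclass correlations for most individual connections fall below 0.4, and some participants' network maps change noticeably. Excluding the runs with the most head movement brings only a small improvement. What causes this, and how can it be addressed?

The likeliest cause is too little data per person. Five to ten minutes of rest gives a noisy estimate of each connection, and average intraclass correlations (ICCs) of 0.3 to 0.4 are typical. Group matrices agree because averaging removes that noise. ICC also depends on differences between people, which can be small in a healthy sample.

To check, compare agreement between the two halves of one visit with agreement between equally long segments from different visits. If both are similarly poor, sampling noise dominates. Aim for 20 to 30 minutes of usable data per time point, in runs of 5 to 10 minutes, ideally over two days. Detailed individual maps often need 40 minutes or more.

If agreement is clearly better within visits, suspect changing state, especially drowsiness. Use eyes-open fixation, monitor the eyes, and match time of day, caffeine and position in the session. Increased global signal amplitude and stronger sensory and motor connectivity suggest a sleepy run. A film helps keep people awake, although it changes what you measure.

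Next, consider breathing and processing differences, since your exclusions suggest motion is not the main cause. Record respiration, compare denoising with and without global signal regression, and register both visits to one anatomical reference per person. Do not choose a pipeline on ICC alone, because artefacts can be reproducible too. Poor values concentrated in orbitofrontal, inferior temporal and subcortical regions point to low signal, which multi-echo acquisition can improve.

With the existing data, use 100 to 200 parcels, summarise by network or use multivariate measures, and shrink individual estimates towards the group mean. Compare unthresholded maps, as thresholds exaggerate small changes. For stable traits, averaging both visits raises an ICC of 0.4 to about 0.57, and adding any task runs can help further. If reliability stays low, the data can still support group-level effects, but individual connections should not be used to characterise a person.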